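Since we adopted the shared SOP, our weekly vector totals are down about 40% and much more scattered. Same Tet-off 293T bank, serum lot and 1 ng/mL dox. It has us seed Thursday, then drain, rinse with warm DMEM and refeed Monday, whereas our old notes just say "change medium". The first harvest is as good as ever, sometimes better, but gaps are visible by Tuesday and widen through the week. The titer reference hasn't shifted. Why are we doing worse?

My best bet is the added rinse, so go back to simply draining and refilling with warm dox-free medium. At 1 ng/mL, that change and the next day's dilute the dox enough to induce. Rinsing could spare the first harvest but cost you later ones in two ways:

1. Most likely it loosens your dense, four-day monolayer, which then keeps peeling. Everyone rinses differently, hence the scatter. Shear or drying would leave bare patches with rolled edges and sheets in the rinse. Refill gently and immediately, one vessel at a time, and seed for about 80% confluence on Monday.
2. Better dox removal could also bring on vector protein toxicity sooner, explaining the strong first harvest. Look for rounding and syncytia, and collect earlier if you find them.

To confirm before amending the SOP, compare replicate flasks given no rinse, the SOP, or the SOP with dox throughout. Gaps despite dox implicate handling, while gaps only after a dox-free rinse implicate induction. Judge yield by total TU over the week, since early titer hides the loss.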